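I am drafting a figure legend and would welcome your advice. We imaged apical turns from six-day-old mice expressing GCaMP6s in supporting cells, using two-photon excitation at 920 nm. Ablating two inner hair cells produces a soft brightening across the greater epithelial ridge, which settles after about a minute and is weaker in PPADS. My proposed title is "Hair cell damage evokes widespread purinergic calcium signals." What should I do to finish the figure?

That title could credit calcium with light from the tissue itself. Ablated epithelium lacking any indicator can also brighten for about a minute and respond to PPADS, so your observations fit either source.

Add a panel showing several GCaMP-negative littermates, with matched age, turn, depth, power, gain and lesions, before and during PPADS. The size of their signal is poorly established, so plot background-subtracted ΔF for both genotypes together. Keep your title if the brightening follows expressing cells and both the response and its reduction clearly exceed the controls. Otherwise, write "PPADS-sensitive fluorescence increase."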